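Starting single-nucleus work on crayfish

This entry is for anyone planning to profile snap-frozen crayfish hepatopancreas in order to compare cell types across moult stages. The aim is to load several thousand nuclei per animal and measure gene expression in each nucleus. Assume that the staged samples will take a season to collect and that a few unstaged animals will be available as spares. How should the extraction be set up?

A rushed run could write off good tissue as poor when the extraction was at fault, or pass a preparation on looks and then lose the library. In frozen hepatopancreas of healthy adult Litopenaeus vannamei shrimp, bench experience is that Tween-20 preparations are unusable while detergent-free mincing gives smooth nuclei, though handling or digestive enzymes could account for this. Detergent remains the usual choice in other species, so for crayfish this is a reason to compare.

1. Split and weigh spare frozen tissue from two or three animals, using 10–50 mg per portion. Pairing keeps animal differences out of the comparison.
2. Mix a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Each batch of mincing buffer takes 2 mL of stock, 20 µL of 2% BSA and 1.86 mL of nuclease-free water. Include 0.03% Tween-20 for one portion of each pair, so that only detergent differs.
3. Dilute more stock twofold for washing, adding 40 U/mL RNase inhibitor to protect the RNA.
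4. Move each portion from dry ice into 1 mL of its buffer on ice, since cold slows digestive enzymes.
5. Free the nuclei with one minute of spring-scissor mincing, 30 seconds with a P1000 and 30 seconds with a P200. Time both portions alike.
6. Remove clumps with 40 µm and then 20 µm strainers. Rinse with 1 mL of mincing buffer to recover stragglers, and add 3 mL of wash buffer.
7. Collect at 500 g for five minutes at 4°C, and resuspend in 20 µL of wash buffer per milligram.
8. Count smooth, intact nuclei in trypan blue, dividing by tissue mass to make portions comparable. Choose Tween-20 only if it does at least as well.
9. Check RNA quality and sequence a small run, because appearance cannot guarantee a library. Commit the staged samples only after it passes, and reserve tissue for repeats.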